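No Nissl stain, no neuron: that would be the quick reading of a sensory ganglion section, and after high-dose gene delivery it can be wrong. Some of the neurons expressing the most reporter lose this counterstain, possibly because overexpression upsets protein synthesis. Skipping them understates delivery and conceals toxicity.

I find a similar trap in fly larvae held back from pupation. Neural tumour cells that fall dormant may stop showing their fluorescent tag, perhaps from reduced transcription, and arrest gets mistaken for regression. Whatever the mechanisms, both sets of cells remain present after their identifying signal has gone.

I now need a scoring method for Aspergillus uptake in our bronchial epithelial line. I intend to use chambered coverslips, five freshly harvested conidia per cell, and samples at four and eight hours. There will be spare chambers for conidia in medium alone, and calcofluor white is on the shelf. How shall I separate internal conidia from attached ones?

My targets can also change state during the assay, so failure to stain needn't mean that they have left the surface. Attached conidia would be the counterparts of those neurons and dormant cells, with calcofluor as the tag that fails. Epithelial cells damp their metabolism, and they stain poorly, probably for lack of germination. If I stained at the end and called the dim ones internal, I would credit the cells with far too much uptake.

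The spare chambers can't protect me, even sampled simultaneously, because their conidia escape this suppression. Nor will merely finding the dim conidia suffice, as I must place them relative to the host membrane. I'll prelabel them all, fix at each time, and add fluorescent wheat germ agglutinin for 30 minutes at 5 µg/mL. Using confocal z-stacks through the whole monolayer, I'll score 100–200 cell-associated conidia per chamber, calling them internal only if completely surrounded in three dimensions.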